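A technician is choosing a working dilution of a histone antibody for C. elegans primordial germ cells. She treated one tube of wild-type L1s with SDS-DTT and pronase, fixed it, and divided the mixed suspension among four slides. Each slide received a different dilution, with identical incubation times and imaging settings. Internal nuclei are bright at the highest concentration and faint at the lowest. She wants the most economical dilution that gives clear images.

Compare the slides directly, and choose the most dilute antibody that keeps contrast near its best. This follows from the way the signal forms.

1. Write the mean intensity of a nucleus approximately as I = B + k × A × P × f(c). Here B is background, k is the imaging response, A is the amount of antigen, P is accessibility to antibody, and f(c) describes binding at concentration c.

2. Ask whether P differs systematically among slides. It can when different strains are digested for one fixed time, because some open after 7 minutes of pronase, others need 15–30, and an occasional one resists even that. Faintness may then reflect poor access, which is why each tube in a strain comparison is stopped when fragments and single cells begin to increase.

3. Note where these larvae came from. They belong to one strain, shared one digestion, and were divided only after fixation. Individual worms vary, but all four slides sample the same distribution of A and P. The bright internal nuclei also show that antibody can enter this preparation.

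4. Subtract background, measured in nearby cytoplasm, and average the germ nuclei within each worm. Then average across worms, selected by DNA counterstain without regard to antibody brightness. This gives S(c) = k × mean(A × P) × f(c).

5. Divide one slide's value by another's. Identical settings cancel k, and the shared preparation cancels mean(A × P), leaving S(c₁)/S(c₂) ≈ f(c₁)/f(c₂). Apart from sampling and handling noise, the difference reflects antibody concentration.

6. Using unsaturated images, plot S and S/B against dilution. Pick the greatest dilution at which nuclei remain easy to measure and S/B is close to its maximum.

The faint slide can be read in the ordinary way, as having received too little antibody. She has no reason to repeat the digestion.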